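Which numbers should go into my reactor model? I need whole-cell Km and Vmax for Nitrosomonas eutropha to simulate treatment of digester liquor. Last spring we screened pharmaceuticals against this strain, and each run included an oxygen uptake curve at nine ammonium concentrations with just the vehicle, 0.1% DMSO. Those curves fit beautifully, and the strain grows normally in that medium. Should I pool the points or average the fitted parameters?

Best answer: Average separate fits, but get them from new curves without solvent.

In ammonia-oxidizing bacteria, 0.1% DMSO can lower both apparent Km and Vmax by roughly 10% to a third while leaving growth normal. At low substrate, rate depends mostly on Vmax/Km, which barely moves when both fall together. The plateau drops, yet the fit remains beautiful, so your model could understate capacity at high loads.

Nitrosospira multiformis appears more sensitive than Nitrosomonas europaea. Evidence is limited to those two species and varies between labs, so check your strain instead of borrowing a correction factor.

1. Decide how much bias the model can tolerate, for example ratios of 0.90 to 1.10.
2. Wash about four independent cultures and split each between plain medium and 0.1% DMSO. Add 0.05% and 0.2% arms if you want dose dependence.
3. Run full curves side by side to saturation, at constant pH and temperature.
4. Fit v = Vmax × S/(Km + S) to each. State whether S is total ammonium or free ammonia. The free fraction is 1/(1 + 10^(pKa − pH)), with pKa about 9.25 at 25 °C.
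5. Within each culture, divide the DMSO estimate by the solvent-free estimate, separately for Km and Vmax.
6. Take natural logs of the ratios, calculate mean ± t × SD/√n, and exponentiate. For four cultures, t is 3.18 for a 95% interval.
7. Reuse the spring controls only if both intervals lie wholly inside your tolerance. A nonsignificant difference may just reflect noisy data.

Give the model the solvent-free means, with confidence intervals across cultures, and report any solvent bias separately. Until then, label the old values as measured in 0.1% DMSO and probably low.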